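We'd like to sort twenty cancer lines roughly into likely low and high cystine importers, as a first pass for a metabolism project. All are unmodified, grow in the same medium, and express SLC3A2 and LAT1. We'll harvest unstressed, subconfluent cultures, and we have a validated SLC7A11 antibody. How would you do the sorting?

Your antibody would report the amount of a protein whose work depends on a shared partner, and amount can mislead when extra copies are forced to compete for that partner. Introduced SLC7A11 tends to give less uptake than its band suggests, probably because other transporters occupy SLC3A2. Engineered lines therefore need matching by uptake, and usually need stronger bands.

That mismatch concerns added protein, however, and your lines make only their own. Among unmodified cancer lines, SLC7A11 abundance broadly tracks uptake, which is all that a rough sort requires. Run an ordinary Western blot with equal protein loads and a common sample on each gel. Keep exposures unsaturated, normalise for loading, and group the lines by band intensity.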